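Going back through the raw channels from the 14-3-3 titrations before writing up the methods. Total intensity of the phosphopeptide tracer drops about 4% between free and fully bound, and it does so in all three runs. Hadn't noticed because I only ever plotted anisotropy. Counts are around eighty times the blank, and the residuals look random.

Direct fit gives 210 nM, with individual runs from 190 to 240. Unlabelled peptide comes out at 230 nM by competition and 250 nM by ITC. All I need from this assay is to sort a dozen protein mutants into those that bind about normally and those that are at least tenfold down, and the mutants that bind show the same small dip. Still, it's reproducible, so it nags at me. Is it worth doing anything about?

No, your assay is fine as it is. A small, reproducible dip is common when binding changes the dye's environment. It makes the bound tracer slightly underrepresented in the anisotropy, so correcting for it would move your Kd by about 4%, from 210 to roughly 200 nM. That is well inside your run-to-run spread and irrelevant to a tenfold cutoff, especially as the binding mutants share the effect. Competition and ITC already support the affinity.

Keep the fits, sort the mutants, and add a sentence to the methods: "Total tracer intensity decreased by approximately 4% on binding, and no correction was applied because the effect on Kd was smaller than the variation between runs."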